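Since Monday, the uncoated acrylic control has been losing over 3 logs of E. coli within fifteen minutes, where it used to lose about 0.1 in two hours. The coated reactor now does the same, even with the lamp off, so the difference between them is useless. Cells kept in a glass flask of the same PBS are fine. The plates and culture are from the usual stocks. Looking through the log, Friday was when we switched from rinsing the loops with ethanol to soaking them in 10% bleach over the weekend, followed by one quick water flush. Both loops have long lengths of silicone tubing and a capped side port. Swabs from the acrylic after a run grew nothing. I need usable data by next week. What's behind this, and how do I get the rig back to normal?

Residual bleach is almost certainly responsible, leaching from the silicone and trapped in the side ports. Confirm it by circulating PBS for fifteen minutes and testing with a low-range chlorine strip or DPD kit.

Replace the tubing if you can. Uncap the ports, rinse thoroughly with water, circulate 0.1% sodium thiosulfate for thirty minutes, then flush three times with sterile water. Retest after an overnight soak, and resume once a two-hour dark control loses only about 0.1 log. If killing persists, replace the caps and connectors too.

Return to your previous cleaning routine and discard the runs since Monday. Bleach may have damaged the coating, so compare its absorbance or activity with an unbleached piece, and start coating a spare now.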